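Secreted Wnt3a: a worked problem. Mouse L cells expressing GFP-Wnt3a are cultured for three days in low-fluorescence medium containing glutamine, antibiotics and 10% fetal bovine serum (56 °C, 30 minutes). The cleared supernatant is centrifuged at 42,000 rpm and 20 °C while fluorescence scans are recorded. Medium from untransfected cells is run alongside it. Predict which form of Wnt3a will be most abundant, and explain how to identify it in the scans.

The half hour at 56 °C is the decisive detail. A beginner reasons that serum contains afamin and predicts mostly Wnt3a–afamin. Heating appears to damage this carrier, however, so the better prediction is mostly high-molecular-weight Wnt3a with a diminished afamin peak.

To identify the forms, fit a c(s) distribution and convert it to water at 20 °C using the medium's measured density and viscosity. The afamin complex lies near 7.0 S, the probable trimer near 9.6 S, and larger assemblies beyond. Signal at 4.2 S shared with the untransfected control is background. Express each region as a fraction of total area, since height understates broad populations.

The size of the heating effect must be measured for each lot. Repeat the culture with unheated serum from that lot and with heated serum supplemented with purified afamin. Both should strengthen the 7 S peak, although large assemblies make up about half the signal even when afamin is intact. They appear to remain active, and binding partners such as the Frizzled8 cysteine-rich domain can break them up.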